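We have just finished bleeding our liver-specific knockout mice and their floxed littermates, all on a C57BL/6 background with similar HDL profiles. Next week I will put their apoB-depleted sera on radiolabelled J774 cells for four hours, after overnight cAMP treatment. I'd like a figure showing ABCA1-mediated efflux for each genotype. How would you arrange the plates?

Add wells without cAMP for every serum, using at least triplicates in both conditions. Correct each condition for its own serum-free blank, then plot stimulated minus unstimulated efflux for each mouse, including negative values. Show both totals too.

Expect a gap of only 0-2 percentage points, typically around one, even when stimulated efflux reaches 10-12%. The large ABCA1 share familiar from human work is a poor guide here, and your current layout would mainly compare other pathways. This estimate has not been widely confirmed, so try a few sera first to judge the replication you need.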